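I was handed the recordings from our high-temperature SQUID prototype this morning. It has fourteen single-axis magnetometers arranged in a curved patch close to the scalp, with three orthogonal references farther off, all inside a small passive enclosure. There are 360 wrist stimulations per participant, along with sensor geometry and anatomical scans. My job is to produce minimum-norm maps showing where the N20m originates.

These signals arise as each pickup loop senses one component of the cortical field, together with whatever leaks through the enclosure. Distant interference is almost uniform over the patch, whether the sensors are SQUIDs or optically pumped, and regression may leave much of it behind. Homogeneous field correction would remove it, along with perhaps half my sensor amplitude. My instinct is to protect the signal, but that could preserve even more noise and shift the source. I will include the correction provisionally and let signal-to-noise ratio (SNR) decide.

First I will notch the mains, band-pass at 3–150 Hz and exclude bad channels, whose noise the correction would spread. Next I will regress the three references out of every scalp channel.

The n unit orientations then become the rows of N, and I multiply the data by M = I − N pinv(N). I will stay at first order, since second order costs eight dimensions instead of three. My lead field must become ML so that the model accounts for the attenuation. After that I can epoch, estimate covariances and invert at rank n − 3.

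The decisive step is rerunning everything uncorrected with the same channels and trials, since I have no direct evidence for this instrument. For sensors and sources alike, I need SNR = |peak mean − baseline mean| / baseline standard deviation, with a 3 ms peak window and a −200 to −100 ms baseline. The correction stays if SNR climbs across participants and the maximum falls near the central sulcus. I will choose on odd trials and report on even ones.

Two checks remain. I will plot each location's lead field norm and distrust effects where it is small, especially around the rim. I will also compare ‖Ml‖/‖l‖, for the hand area's lead field l, with the fraction of baseline noise retained. If proportionally less signal survives than noise, the correction is hurting.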